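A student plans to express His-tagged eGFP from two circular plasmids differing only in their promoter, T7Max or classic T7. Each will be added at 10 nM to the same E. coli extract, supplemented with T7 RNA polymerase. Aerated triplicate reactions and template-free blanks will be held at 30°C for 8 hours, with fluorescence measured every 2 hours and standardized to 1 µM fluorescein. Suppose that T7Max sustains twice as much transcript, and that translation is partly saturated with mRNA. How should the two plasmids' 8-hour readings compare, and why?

I first want to know whether anything besides the amount of eGFP could make one reaction brighter. Fluorescence requires folding and oxygen-dependent maturation, and it falls at acidic pH. Fluorescein corrects for none of that, since it only puts the readings on a common scale. However, both plasmids make the same protein in the same aerated extract at the same temperature. To create or erase a difference of tens of percent, the fluorescent fraction or brightness would have to differ by a similar amount. Maturation takes roughly an hour or less, against an eight-hour incubation, and oxygen use and pH are governed mainly by the extract's shared metabolism. I therefore expect these effects largely to cancel, provided the detector stays in its linear range.

I also wonder whether both reactions could exhaust their supplies and finish at the same yield. That would require eGFP synthesis itself to use up a limiting substrate, or the extra transcription to cost enough to offset its benefit. Extracts generally lose much of their energy and activity regardless of expression, so a faster reaction usually keeps its lead. Nothing here suggests otherwise, and the two-hourly readings would reveal converging curves.

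That leaves the response to mRNA. Partly saturated translation still rises with more transcript, but less than proportionally. As a rough illustration, doubling mRNA from half-saturation takes translation from one-half to two-thirds of its maximum, a 1.3-fold gain.

I expect T7Max to give the higher blank-subtracted, fluorescein-standardized reading at eight hours, but by less than twofold, because the translation machinery can use only part of the extra transcript.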